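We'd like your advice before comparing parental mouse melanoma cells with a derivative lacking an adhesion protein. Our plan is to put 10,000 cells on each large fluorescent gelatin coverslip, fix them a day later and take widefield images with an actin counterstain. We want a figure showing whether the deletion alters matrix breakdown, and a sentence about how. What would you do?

Sort every spot into one of two counts, beneath a cell or outside all cells. In one mouse melanoma line, the outside count can change far more than the count under each degrading cell. An under-cell score would miss that, and a pooled score would mask it.

Plot underlying spots per degrading cell, outside spots per cell-free area, and the percentage of cells with underlying spots. Get cell-free area by subtracting the thresholded cells from the field. Incubate a coverslip without cells alongside, to see whether your outside spots exceed background.

Your sentence about mechanism needs more work, because outside spots might be footprints or might come from protease on vesicles. If the lines differ, track them on the same gelatin. Should the spottier line be faster, travel remains a confound, and even equal speeds don't exclude footprints. Before suggesting secretion, run zymography and immunoblots on serum-free conditioned medium loaded by cell count, then deplete the candidate protease and rescore. This tests release and dependence only. If outside spots exceed the blank, show both compartments and describe secretion as, at most, a possibility.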